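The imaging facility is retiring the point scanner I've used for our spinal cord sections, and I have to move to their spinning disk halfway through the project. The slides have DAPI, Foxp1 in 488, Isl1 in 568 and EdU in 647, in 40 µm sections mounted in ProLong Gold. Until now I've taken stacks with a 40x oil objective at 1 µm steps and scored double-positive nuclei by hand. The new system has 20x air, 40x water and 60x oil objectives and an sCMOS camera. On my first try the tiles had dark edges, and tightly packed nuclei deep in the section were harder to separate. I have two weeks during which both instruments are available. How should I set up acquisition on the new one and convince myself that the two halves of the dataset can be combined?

Use the 60x oil, which matches ProLong Gold better than water and should separate deep nuclei best. Start with 0.5 µm steps, no binning and fixed, nonsaturating exposures.

- For the dark edges, crop the field, apply per-channel flat-field correction and overlap tiles by 15%.
- During the overlap, image identical regions in about ten sections spanning your groups, alternating which instrument goes first to balance bleaching.
- Score blind and compare double-positive counts by depth, watching dim EdU nuclei. Set your tolerance beforehand, perhaps 5 to 10%, based on your repeat-scoring error.

If deep nuclei still merge, pinhole crosstalk is likely, so count the same shallower depth in both datasets. Keep groups balanced across instruments and include instrument in the analysis. If they disagree, reimage the older slides.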